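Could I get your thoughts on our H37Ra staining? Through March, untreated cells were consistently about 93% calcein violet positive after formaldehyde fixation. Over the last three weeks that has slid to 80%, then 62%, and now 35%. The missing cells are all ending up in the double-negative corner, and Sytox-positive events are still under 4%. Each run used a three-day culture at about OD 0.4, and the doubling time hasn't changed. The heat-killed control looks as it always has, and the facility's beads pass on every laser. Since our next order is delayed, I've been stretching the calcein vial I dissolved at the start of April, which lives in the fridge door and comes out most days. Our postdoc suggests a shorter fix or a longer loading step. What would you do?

I'd replace the calcein, which has very probably hydrolysed. DMSO absorbs water whenever the cold vial is opened, and the degraded AM ester no longer loads cells. That fits a steady slide into the double-negative corner with normal growth and low Sytox. Your heat-killed control wouldn't reveal it, being calcein negative anyway.

I wouldn't change the fix or loading time. Both worked in March, longer loading would at best mask a worsening stock, and a shorter fix could compromise inactivation.

Use an unopened vial if you have one, or borrow one from a neighbouring lab. Stain one culture with old and fresh dye side by side, and a return to about 93% with fresh dye settles it. If both are dim, compare fresh formaldehyde with your current bottle and run a buffer blank, since debris also lands in that corner.

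Let the new vial reach room temperature before opening, dissolve it in anhydrous DMSO, and freeze single-use aliquots at minus 20°C, dark and with desiccant. Dilute into buffer only at the last moment.

If none is available, use Sytox with colony counts for anything that can't wait. Treat the calcein results from these three weeks as unreliable, and repeat the important ones rather than normalising them to the controls.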